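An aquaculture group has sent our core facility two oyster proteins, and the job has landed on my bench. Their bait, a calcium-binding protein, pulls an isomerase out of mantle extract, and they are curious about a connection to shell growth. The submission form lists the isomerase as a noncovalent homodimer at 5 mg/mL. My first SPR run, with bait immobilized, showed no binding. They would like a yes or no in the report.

Normally I would flip the assay and report "no" after a second blank, but that just presents the same closed dimer twice. If the bait grabbed lone subunits in the extract by their pairing surface, I would miss it both times.

I'll still flip it, using minimal activation and a low load so that most isomerase dimers are amine-linked through one subunit. After noting the loading, I'll run 0.05–25 µM bait without acid regeneration. Should that fail, I'll strip the unlinked subunits with 30–60 seconds of 10 mM glycine, trying pH 3 first and going no lower than 2. Once buffer is back and the loading signal has settled at half, the same bait series goes over again.

A "yes" requires dose dependence, no response to an unrelated analyte, and no bait binding to another acid-exposed protein. A "no" requires a blank on the properly halved surface. Failed dissociation or irreversible unfolding means "undetermined." The approach is not widely validated, and my report can't speak to native folding or shell growth.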